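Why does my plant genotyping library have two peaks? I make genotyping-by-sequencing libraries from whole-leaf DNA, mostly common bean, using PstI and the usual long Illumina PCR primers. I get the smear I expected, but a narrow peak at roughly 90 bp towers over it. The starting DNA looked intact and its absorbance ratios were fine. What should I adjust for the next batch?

It looks like primer dimer, but length alone cannot tell you its source. With bean and PstI, the likeliest template is mitochondrial DNA, which comes along in whole-leaf extracts. The long primers apparently bind it through partial matches. No ligated adapters are needed, so the product can be shorter than any real library molecule and outcompete your fragments. Fresh primers would leave that cause untouched.

Make two changes. First, suspend frozen, ground young leaf in 100 mM Tris-HCl (pH 8), 50 mM NaCl, 0.5% Triton X-100 and 1% beta-mercaptoethanol to dissolve organelle membranes. Centrifuge for 10 minutes at 200 g, pour off the released organelle DNA and extract the pelleted nuclei.

Second, anneal hotter. After 2 minutes at 95°C, run about 24 cycles of 20 seconds at 95°C and 20 seconds at 72°C, ending with 5 minutes at 72°C. Your primers must be long enough to bind at that temperature.

Look for a smaller peak before gel-selecting 200 to 500 bp. The mispriming explanation is inferred, so include water and lambda DNA controls. A peak in either implicates reagents.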